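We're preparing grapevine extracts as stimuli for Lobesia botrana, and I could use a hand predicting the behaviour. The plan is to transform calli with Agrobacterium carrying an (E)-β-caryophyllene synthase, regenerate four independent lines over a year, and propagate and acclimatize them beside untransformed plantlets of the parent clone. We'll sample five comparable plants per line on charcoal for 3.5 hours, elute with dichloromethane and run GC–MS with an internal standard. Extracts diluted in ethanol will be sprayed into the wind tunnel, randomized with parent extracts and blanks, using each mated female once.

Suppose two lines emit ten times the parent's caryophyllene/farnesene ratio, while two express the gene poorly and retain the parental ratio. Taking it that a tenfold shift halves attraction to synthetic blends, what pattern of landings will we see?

The moths encounter only the sprayed extracts, so the prediction depends on whether the altered ratio reaches them and whether anything else in the blend differs enough to matter.

Transformation and a year of tissue culture could change odour independently of the synthase, through somaclonal variation, insertion effects or lingering developmental differences. To overturn the prediction, those changes would have to affect attraction about as strongly as the tenfold ratio shift. Random changes are unlikely to do so in both independent high-ratio lines while sparing the others, and propagation and acclimatization beside the parent should reduce physiological carry-over. The two poorly expressing lines also went through the same process, so a general culture effect would appear as reduced attraction in them too. Their parental ratio gives no hint of such a disturbance, and the GC–MS profiles allow the other volatiles to be checked.

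Collection and delivery could also distort the blend. However, caryophyllene and farnesene are both sesquiterpene hydrocarbons of broadly similar volatility, and modest differences in recovery would apply to every extract. Spraying delivers them in approximately their solution proportions. These steps are very unlikely to erase a tenfold contrast. Other plant volatiles could soften or sharpen the response relative to a synthetic blend, but nothing given suggests that they would remove it.

Landings should therefore follow the ratio. Extracts of the two high-ratio lines should draw roughly half as many landings as the parent extract, the two poorly expressing lines should be about equal to the parent, and blanks should draw few or none. For illustration, if 20% of females land with the parent extract, about 10% should land with each high-ratio line and about 20% with each poor expresser. That pattern would support the engineered scent change as the cause and argue against an effect of regeneration itself.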